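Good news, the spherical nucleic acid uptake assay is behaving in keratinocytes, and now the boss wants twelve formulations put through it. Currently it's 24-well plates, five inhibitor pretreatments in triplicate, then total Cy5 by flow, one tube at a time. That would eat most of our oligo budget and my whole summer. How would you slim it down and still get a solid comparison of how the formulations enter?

I'd move to 96-well plates, screen all twelve against a shorter panel, and save detailed mechanism for three representatives.

1. Miniaturise with your current formulation first. Seed roughly 10,000 to 15,000 cells per well and dose in 50 to 60 µL, cutting oligo per well around fivefold or more. Match your existing confluence and calcium, since differentiation changes uptake, and confirm that the inhibitor profile holds.

2. Run all twelve without inhibitors at two or three concentrations and one early time point. Choose the lowest common dose giving about ten times background. Correct for each formulation's fluorescence per particle so that brighter doesn't masquerade as better.

3. Profile with vehicle, your three most informative inhibitors and a separate 4°C plate. Without a clear lead from your data, I'd choose poly(I) or fucoidan for scavenger receptors, methyl-beta-cyclodextrin for cholesterol dependence, and EIPA for macropinocytosis.

4. Use duplicate wells on three separate days, since independent runs matter more than technical triplicates. That is 120 wells per run and about 20 mL of dosing solution overall. Put your reference formulation and unstained cells on every plate, and keep each formulation's vehicle and inhibitor wells together.

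5. Trypsinise and wash in plates with a multichannel, add a viability dye, and collect 3,000 to 5,000 live singlets. Borrow a cytometer with a plate loader if at all possible. Automated imaging is a good alternative and also shows localisation.

6. Compare background-subtracted median Cy5 as a percentage of each formulation's own vehicle, treating days as replicates. Take three contrasting formulations into the full panel and confirm the main route by siRNA, because inhibitors overlap.

Total Cy5 includes surface-bound particles, which may vary considerably between formulations. The cold control estimates that, and an acid or nuclease wash is worth validating if it is high. Inhibitor pretreatment may also lower binding itself, so for your three representatives, compare 4°C binding after drug and vehicle before calling a drop blocked entry.

If you're stuck with tubes, use single inhibitor wells with duplicate vehicles, keep the three days, and fix samples to read in one sitting.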